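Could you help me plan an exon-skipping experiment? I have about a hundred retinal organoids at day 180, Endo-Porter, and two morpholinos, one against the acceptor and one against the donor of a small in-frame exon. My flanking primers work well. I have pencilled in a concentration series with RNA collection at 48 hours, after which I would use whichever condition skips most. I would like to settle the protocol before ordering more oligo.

Use the short series to rank the oligos, but choose the working concentration by toxicity. Skipping in mature retinal tissue can keep growing for a month, so picking the strongest 48-hour result favours a needlessly harmful dose.

1. Compare both oligos on a few organoids, measuring lactate dehydrogenase release too. They may separate only at concentrations you cannot use later.
2. Take the better one forward near 10 µM, even if its skipped band is barely visible. Expect increasing damage from 25 µM upward.
3. Spend most of your tissue comparing one addition with weekly additions over four weeks or longer. Match control oligos for age and schedule, and document medium changes.
4. Each week, calculate 100 × skipped / (skipped + full-length), and confirm by quantitative PCR for the exon-containing transcript.
5. If skipping falls short, add weeks or doses first.

Budget for around one third skipping after a month with one addition, and somewhat over half with repeats. This pattern has not been established across exons or cell lines, so let the weekly harvests test it.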